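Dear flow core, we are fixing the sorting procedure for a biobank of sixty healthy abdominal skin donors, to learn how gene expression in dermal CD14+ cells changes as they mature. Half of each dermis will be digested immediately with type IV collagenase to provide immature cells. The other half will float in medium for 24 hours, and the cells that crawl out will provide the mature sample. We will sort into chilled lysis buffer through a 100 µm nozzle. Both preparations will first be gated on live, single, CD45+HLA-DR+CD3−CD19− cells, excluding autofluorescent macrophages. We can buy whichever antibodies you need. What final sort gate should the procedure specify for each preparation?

The comparison only measures maturation if both tubes contain the same kind of cell. Digestion releases cells whether or not they can migrate. Floating collects only those that leave within 24 hours, and everything else is discarded with the dermis. An identical CD14+ gate therefore does not guarantee equivalent populations.

That matters because excluding autofluorescent macrophages does not make the remaining CD14+ cells uniform. They include CD1c-negative, macrophage-like cells and CD1c+CD11c+ cells with more dendritic character. The latter are the likelier migrants, though findings on this point differ between laboratories. A broad gate thus risks comparing a macrophage-rich digest with a dendritic-enriched emigrant sample, and calling their lineage differences maturation. Sixty donors would only make that bias more statistically convincing. Restricting both sorts to the CD1c+CD11c+ subset narrows the question, but makes the comparison much more defensible.

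The markers must also survive preparation. Type IV collagenase is generally mild on these epitopes, so there is no good reason to change enzymes or use different markers for the digest. CD14 can fall during culture, making a bright-only gate liable to discard the most mature cells, while dropping CD14 altogether would admit conventional dendritic cells. Gating on CD83 or CCR7 would preselect the expression changes you want to measure. The nozzle and chilled lysis buffer are appropriate and should not favour either subset.

Specify CD14+CD1c+CD11c+ as the final gate for both preparations, after your existing gates. Set boundaries with fluorescence-minus-one controls for each preparation, retaining CD14-dim positive cells. Report the results as changes associated with emigration and culture in this subset, since markers cannot prove shared ancestry. I am fairly confident this reduces the risk of mistaking cell composition for maturation.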